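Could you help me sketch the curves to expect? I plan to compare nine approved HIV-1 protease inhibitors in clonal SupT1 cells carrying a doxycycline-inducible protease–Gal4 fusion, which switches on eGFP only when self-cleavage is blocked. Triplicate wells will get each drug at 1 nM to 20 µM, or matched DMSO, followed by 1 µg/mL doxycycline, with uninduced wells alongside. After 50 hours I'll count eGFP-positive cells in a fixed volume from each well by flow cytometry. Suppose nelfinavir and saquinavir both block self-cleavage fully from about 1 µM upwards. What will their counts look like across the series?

Doxycycline induces the fusion, and active protease cuts it apart before Gal4 can switch on eGFP. An inhibitor keeps it intact, so the cell turns green. A count in a fixed volume, however, is the fraction of cells that are green multiplied by the number of cells remaining. It therefore reports 50 hours of growth and survival as well as protease inhibition.

That matters for these two drugs. Nelfinavir and saquinavir both act on host cells, disturbing protein handling and causing growth arrest and apoptosis at roughly 10 to 20 µM, with nelfinavir often starting somewhat lower. Your series reaches that range, and 50 hours is long enough for a substantial loss of T cells.

I would therefore sketch a hump for each drug on a logarithmic dose axis. Counts should start near the induced DMSO background, climb through the submicromolar range and reach their maximum around 1 µM. They should hold for a few micromolar, then fall, probably steeply by 20 µM and possibly almost to background. Self-cleavage is still fully blocked at those doses, but fewer healthy cells remain to report it. The exact turning point will depend on your cells and on drug binding to serum. A better tolerated inhibitor such as darunavir should hold its plateau, and uninduced wells should stay near background throughout.

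Add a viability dye, and record total live cells and the percentage of live cells that are green from the same acquisition. The uninduced wells, if given the same drug series, will show toxicity independently of the reporter. The green percentage should hold up better than the count, although it too may dip in badly stressed cells. Fit potency to the rising limb and plateau, and report the toxic doses separately, since a single sigmoid through all the points would distort your ranking.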